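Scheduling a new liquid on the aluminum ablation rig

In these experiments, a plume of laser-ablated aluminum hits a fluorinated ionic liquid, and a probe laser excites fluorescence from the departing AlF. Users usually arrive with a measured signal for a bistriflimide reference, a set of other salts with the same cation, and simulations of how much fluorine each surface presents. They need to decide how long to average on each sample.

1. Take the sample-to-reference signal ratio r from measurements on the same anion. Simulated exposure misleads because similarly exposed CF₃ groups can differ over tenfold in yield.
2. Start from 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate, despite the latter's low exposure. Recheck these locally, since they come from one apparatus.
3. Pilot any untested anion, because its signal may fall more than tenfold below the exposure prediction.
4. To match signal-to-noise, multiply the reference time by 1/r when signal shot noise dominates, or 1/r² when background dominates.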